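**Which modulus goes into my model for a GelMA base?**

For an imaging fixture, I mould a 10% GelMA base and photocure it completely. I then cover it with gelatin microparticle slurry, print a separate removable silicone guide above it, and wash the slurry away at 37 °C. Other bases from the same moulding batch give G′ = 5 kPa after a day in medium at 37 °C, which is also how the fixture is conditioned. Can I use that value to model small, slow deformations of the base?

**Best answer**

You can, and 5 kPa is the appropriate starting value.

The combination of GelMA and gelatin slurry does cause trouble when uncured ink is extruded among the particles and crosslinked there. The particles are thought to become enclosed and then melt, leaving a porous gel whose modulus can be less than a tenth of the cast value.

Your base was moulded and completely cured before the slurry arrived. Particles many micrometres wide cannot enter an intact, already formed network, so they stay outside and wash off. The base remains a casting, and the other castings represent it well.

The standard workflow will do.

1. Check that the 5 kPa reading was taken within the linear viscoelastic range and at a frequency relevant to your loading. The loss modulus should be much smaller than G′ if you intend to use an elastic model.
2. Set the shear modulus of the base to G = 5 kPa, with no reduction for its time under the slurry.
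3. If the software needs Young's modulus, use E = 2G(1 + ν), where ν is Poisson's ratio. A nearly incompressible gel has ν close to 0.5, giving about 15 kPa. Loads held long enough to squeeze water out need a model that allows for drainage.
4. Measure the dimensions after conditioning in medium, so that the geometry and modulus describe the same swollen state.
5. Run the model at the upper and lower ends of your cast measurements to see whether their spread affects your conclusion.
6. For a direct check, punch an 8 mm disc from a finished base and compare it with an untreated one. Use sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s for both, after rinsing off any remaining gelatin.

You would need to revisit this choice if you began printing the base itself within the slurry.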